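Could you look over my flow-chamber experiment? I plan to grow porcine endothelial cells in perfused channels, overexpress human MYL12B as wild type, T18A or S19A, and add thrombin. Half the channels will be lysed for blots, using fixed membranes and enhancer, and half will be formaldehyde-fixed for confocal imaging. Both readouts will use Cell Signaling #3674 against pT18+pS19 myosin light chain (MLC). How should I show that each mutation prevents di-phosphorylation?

Make phosphate number your evidence, because loss of antibody signal will not work for both mutants. Introduced T18A drops out on a #3674 blot, but S19A still gives a band, as its T18 phosphate is sufficient for binding there. You could end up discarding a perfectly good construct.

Add channels for empty vector, to locate endogenous MLC, and for T18A/S19A. Alongside your usual gels, load 3.5 μg per lane on 10% polyacrylamide with 30 μM Phos-tag and 60 μM MnCl2. Wash in transfer buffer for 30 minutes with 2 mM EDTA and 15 minutes without. Transfer, fix for 45 minutes in 0.5% formaldehyde in PBS, and probe duplicates with #3674 and anti-total MLC at 1:2,000 in enhancer.

Wild type should reach the highest, two-phosphate band, while the single mutants should stop at one. Call the S19A signal pT18 alone if it runs there and the double mutant lacks it.

Expect hardly any S19A staining under the confocal, an unexplained mismatch with blots that can hide T18 phosphorylation. Base your claim on loss of the two-phosphate band.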